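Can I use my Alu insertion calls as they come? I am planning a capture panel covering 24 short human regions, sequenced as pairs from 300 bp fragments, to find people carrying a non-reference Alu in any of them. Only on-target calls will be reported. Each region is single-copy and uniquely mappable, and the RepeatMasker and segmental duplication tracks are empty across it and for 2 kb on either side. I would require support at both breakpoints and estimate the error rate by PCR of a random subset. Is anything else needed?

Your plan is fine as it stands.

Extra filtering is needed in genome-wide human Alu calling for two reasons. Candidates near 7SL RNA annotations are often false, even when a random PCR sample looks good. That comes from PCR of gene-interrupting candidates, with no matched comparison group. Read pairs flanking reference Alus also resemble insertion evidence, which is known from looking at alignments rather than tallying errors. The usual response is to exclude 200 bp around 7SL and to mask one fragment length around reference Alus for pairs.

Both problems require a repeat near the call, and your targets have none within 2 kb. That is more than six of your fragment lengths. Whether the 7SL errors come from resemblance to Alu or from general mismapping and chimeric reads at multicopy loci makes no difference, since your regions are single-copy and contain neither element. The masks would not touch one base of your panel.

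Call the insertions with support at both breakpoints, PCR your random subset, and report the on-target calls with that error estimate.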